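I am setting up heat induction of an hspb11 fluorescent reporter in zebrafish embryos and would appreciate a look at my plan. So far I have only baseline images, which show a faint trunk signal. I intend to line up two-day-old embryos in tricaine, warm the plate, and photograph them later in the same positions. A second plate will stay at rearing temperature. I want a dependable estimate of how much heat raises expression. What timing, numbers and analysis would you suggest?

Heat the embryos without anesthetic, and immobilize them only when you are ready to take pictures. Although hspb11 is named as a heat shock gene, its reporter appears to follow the muscle hyperactivity caused by warming. Ordinary tricaine during the heating period leaves warmed embryos looking like controls, so your plan would probably produce a false negative.

1. Prepare four groups of 20–30 embryos at 48 hours post-fertilization. A heated and an unheated group in plain medium will provide your estimate. A heated and an unheated group in about 640 μM tricaine will show whether the response needs activity.
2. If you need to track individuals, put each in a small well with room to twitch.
3. Warm the heated groups to 37 °C for one hour. Confirm that the drug-free embryos move more than their unheated counterparts.
4. Transfer every group to fresh plain medium at rearing temperature and wait 4–5 hours.
5. Anesthetize for imaging, lay the embryos in the same orientation, and measure trunk fluorescence with identical settings. You need not separate notochord from muscle.
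6. Within each anesthetic condition, divide the heated mean by the unheated mean. Report the drug-free ratio as your induction. It should exceed one, while the tricaine ratio should stay close to one.

Do not read a brighter trunk as injury, since brief warming can raise the signal without visible damage. Birefringence under polarized light will assess that separately. For direct evidence of hyperactivity, look for taller or more frequent spikes with a muscle calcium indicator in unanesthetized embryos.

Support for this explanation is narrow, and it leaves room for Hsf1 or other actions of tricaine. Use a second means of paralysis if mechanism matters, and repeat all four groups if you try stronger heat, later imaging or another promoter.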